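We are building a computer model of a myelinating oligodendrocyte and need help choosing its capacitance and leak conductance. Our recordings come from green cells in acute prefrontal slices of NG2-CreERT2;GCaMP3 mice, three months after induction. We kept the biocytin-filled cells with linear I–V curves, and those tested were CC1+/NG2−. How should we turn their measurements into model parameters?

Simply averaging them would probably give your myelinating model a premyelinating membrane. GCaMP3 dims with maturation, so visible linear, CC1+/NG2− cells are most likely still differentiating and lack myelin basic protein (MBP), even after three months.

Label your estimates "differentiating (putatively premyelinating), selected by live fluorescence." Stain the fills for MBP, and fit the model only to cells whose processes join MBP+ sheaths in thin confocal sections. If none qualify, record again with a reporter verified to stay bright. The dimming is only qualitatively documented, so look for overlooked myelinating cells with anti-GFP.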